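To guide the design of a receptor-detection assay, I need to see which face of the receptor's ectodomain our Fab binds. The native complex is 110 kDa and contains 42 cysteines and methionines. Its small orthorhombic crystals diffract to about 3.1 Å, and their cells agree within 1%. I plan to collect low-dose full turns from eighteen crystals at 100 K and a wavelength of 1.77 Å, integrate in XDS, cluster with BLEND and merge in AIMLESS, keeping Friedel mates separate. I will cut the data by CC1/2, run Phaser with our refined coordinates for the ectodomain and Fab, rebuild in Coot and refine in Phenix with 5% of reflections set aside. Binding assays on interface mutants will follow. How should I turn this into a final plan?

I only need to place two known structures relative to each other, and 3.1 Å is ample for that. The phases will come from Phaser and our refined coordinates. The long wavelength, eighteen crystals and separate Friedel mates are suited to extracting a weak sulfur signal, yet nothing downstream uses it. Those 42 residues could provide landmarks, but I already know where they sit in both models. Meanwhile, 1.77 Å increases absorption and air scatter, and each extra crystal costs collection and processing time.

The complex could have come apart in the drop, leaving crystals of Fab alone, but cell volume and the search for the ectodomain would reveal that quickly. The Fab elbow may have moved, which the usual search with separate variable and constant modules accommodates. Cells agreeing within 1% do not guarantee isomorphism, though BLEND and the merging statistics should expose outliers.

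In the lattice, the Fab will touch several neighbours, and Phaser may put it beside a symmetry copy that is not its true partner. I doubt this will mislead me, because the real epitope is the surface buried by the antigen-binding loops, as will be evident with symmetry mates displayed. Model bias could distort individual side chains but is unlikely to invent an entire binding face with good packing and a falling free R. The mutants will test that face independently in solution.

I will collect near 1.0 Å and treat the data as an ordinary native set with Friedel mates merged. Starting with the best crystals, I will add low-dose turns only until the data are complete and the outer-shell CC1/2 stops improving usefully, keeping the remaining crystals frozen. Molecular replacement, rebuilding, refinement and the binding assays can then proceed as planned.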